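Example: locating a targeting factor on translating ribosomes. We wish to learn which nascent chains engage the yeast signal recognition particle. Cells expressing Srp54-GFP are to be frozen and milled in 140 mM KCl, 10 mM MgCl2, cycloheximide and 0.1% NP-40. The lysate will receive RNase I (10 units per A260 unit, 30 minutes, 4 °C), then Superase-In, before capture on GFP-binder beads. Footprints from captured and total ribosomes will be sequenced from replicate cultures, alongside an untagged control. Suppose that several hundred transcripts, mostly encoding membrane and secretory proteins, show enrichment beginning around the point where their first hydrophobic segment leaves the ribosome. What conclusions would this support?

A translating ribosome protects about 28 nucleotides of mRNA from RNase I, so each footprint records both the message and how much of its protein has been made. Freezing, cycloheximide and magnesium hold ribosomes in place, and digestion separates polysomes into single ribosomes. Capturing Srp54-GFP then selects those carrying the signal recognition particle (SRP). Dividing captured by total footprints at each position corrects for transcript abundance and ribosome pausing, while the untagged control shows what sticks to the beads. Since the exit tunnel holds roughly 30 to 40 residues, a segment begins to emerge when the ribosome is about that many codons beyond its start.

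SRP itself contains RNA, so one might wonder whether the nuclease spoils the capture. To matter, digestion would have to release Srp54 from most of its ribosomes. However, Srp54 contacts the signal sequence and the ribosomal exit site directly, and a limited, cold digestion need not dismantle that complex even if it nicks the RNA. Wholesale release would also weaken the enrichment, and could not create a rise aligned with hydrophobic segments in hundreds of different messages. The observed pattern shows that enough complexes survived.

The results therefore support the conclusion that yeast SRP associates cotranslationally with ribosomes making these several hundred proteins, with a strong preference for membrane and secretory clients. The position of onset indicates that engagement typically begins as the first signal peptide or transmembrane segment becomes exposed, as expected if that segment is the feature recognised. Enrichment that reproduces between cultures and is absent from the untagged control gives a list of SRP-engaged nascent chains, each with an approximate chain length at first engagement. This is a map of binding, and it answers the question posed: which chains SRP engages, and at what stage of their synthesis.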